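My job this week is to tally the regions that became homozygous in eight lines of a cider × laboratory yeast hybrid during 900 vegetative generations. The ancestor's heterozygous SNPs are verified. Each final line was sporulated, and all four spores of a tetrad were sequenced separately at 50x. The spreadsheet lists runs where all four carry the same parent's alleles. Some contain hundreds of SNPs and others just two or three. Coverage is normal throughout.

Do the little runs belong in the tally? They would worry me if they had been called from a diploid's reads. There, the caller must detect two alleles in one sample, and a shared alignment error can hide one of them at several neighboring sites. That is when I would want about ten SNPs behind a tract, or confirmation from spores.

These entries already come from complete tetrads, though. Each spore has one allele to read, and every listed run segregates 4:0. Had the line remained heterozygous, I would expect 2:2, or occasionally 3:1 after meiotic conversion. No diploid call on an evolved line went into this sheet, so a ten-marker minimum would just throw away supported tracts.

I'll count them as usual, small ones included. For each run I'll record the line, the retained parent, the outermost homozygous markers and the nearest flanking heterozygous ones. Then I'll give totals per line and divide the overall count by 8 × 900 for tracts per generation. As always, changes lying entirely between markers are invisible.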